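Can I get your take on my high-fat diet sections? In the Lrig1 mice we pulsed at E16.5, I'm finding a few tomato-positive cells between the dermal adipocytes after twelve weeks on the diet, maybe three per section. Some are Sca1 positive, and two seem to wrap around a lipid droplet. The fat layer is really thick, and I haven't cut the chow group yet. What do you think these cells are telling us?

My best bet is that they're part of your normal labelling pattern. An efficient Lrig1 pulse at E16.5 leaves label in the adult reticular dermis and in occasional Sca1 positive cells in the fat, so three cells per section could easily be your baseline. The two around droplets may be real adipocytes, which is less expected, but that alone wouldn't show a change of fate.

I'd consider the explanations in this order:

1. The pulse was efficient enough to give deep label. Whether this comes from recombination in weakly expressing cells or later mixing is unresolved. Either way, you'd expect similar cells in chow mice.

2. Some belong to hair follicles. Anagen follicles carry labelled sheath and papilla cells into the fat, and a glancing cut makes them look isolated. Check adjacent sections, especially for the Sca1 negative cells.

3. The reporter recombined without tamoxifen. Rare events accumulate over months, so look at uninduced mice of the same age and genotype.

4. The diet recruited upper lineage cells into the fat. This is the exciting possibility, and it predicts a higher labelled fraction than in chow mice. Label in the intervening reticular dermis wouldn't by itself show migration.

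Cut the chow group next, matching induction, sex, body site and hair cycle stage. Count blind across ten or so well spaced sections per mouse, treating each mouse as one replicate. Because enlarged adipocytes spread everything out, report cells per millimetre of skin length and the labelled fraction of Sca1 positive stromal cells, scoring mature adipocytes separately. Check that papillary labelling is comparable too.

Meanwhile, stain 50 to 100 µm sections for perilipin and take confocal stacks. A labelled adipocyte should have a tomato-positive nucleus and a thin tomato rim following the perilipin ring. PDGFRα, CD31 and F4/80 will identify fibroblasts, endothelium (also Sca1 positive) and macrophages hugging an unlabelled adipocyte.

If chow looks the same, I'd call it baseline labelling. If the diet group is clearly higher, examine identically pulsed mice at the age the diet began before claiming conversion, since the diet could simply be expanding cells that were already there.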